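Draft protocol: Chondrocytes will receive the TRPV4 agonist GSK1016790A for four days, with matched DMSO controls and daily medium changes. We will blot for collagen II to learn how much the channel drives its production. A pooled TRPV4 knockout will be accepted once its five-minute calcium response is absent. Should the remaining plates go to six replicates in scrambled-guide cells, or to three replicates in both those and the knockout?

Comments: Four days of solvent would be the usual concern, but matched DMSO accounts for that.

More important, specificity is tested over minutes while the conclusion covers days. A compound left on cells that long may act through routes that a brief assay never sees. Here, six control replicates would measure the collagen change precisely, yet credit all of it to TRPV4, possibly overstating the channel's role.

For this agonist, that is only a suspicion. With the PIEZO1 activator Yoda1, slow effects often vanish with the channel, even at four days, but protein changes can partly survive in a knockout pool with no calcium response. Results differ between labs, so take the second option and check:

1. Treat both genotypes side by side at several doses, each with time-matched vehicle, in three independent experiments.
2. Confirm calcium loss at every passage used, up to the top dose.
3. Divide collagen's log fold change in the knockout by that in controls, and report the uncertainty. Zero means full dependence and one means none.
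4. Credit TRPV4 only with the portion lost. Pools can retain functional cells, so test validated null clones before calling the remainder off-target.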